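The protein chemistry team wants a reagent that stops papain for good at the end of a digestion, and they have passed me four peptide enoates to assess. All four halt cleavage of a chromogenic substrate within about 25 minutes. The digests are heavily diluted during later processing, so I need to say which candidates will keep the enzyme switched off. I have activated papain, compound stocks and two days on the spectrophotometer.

The essential step is to measure recovery after two very different contact times, about 1 hour and 12 hours. Enoates react gently, so papain might stop working within minutes while remaining able to release the inhibitor for hours. Even waiting five half-lives from the inhibition curves could be too short, because those curves cannot distinguish temporary occupation from permanent attachment.

I will start with 100 nM papain and 500 nM candidate. For each duration I also need a known reversible inhibitor, an irreversible one such as E-64, and a solvent-only tube. That last tube must wait just as long as the samples, or ordinary enzyme decay will look like inactivation. I should also check that the compounds last overnight in this buffer.

At each time I will dilute 100-fold into substrate at roughly five times Km. Straight traces give a rate directly. For bending traces, I will fit product against time with P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, which gives the starting rate vᵢ, final rate vₛ and recovery constant k. Recovery, R, is vₛ divided by the rate from the equally old solvent tube.

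A candidate with almost no recovery on either occasion is irreversible on this timescale. One with appreciable, unchanged recovery is reversible over the interval. One whose recovery fades overnight is provisionally a slow inactivator, though incomplete early binding could play a part. The team would need to know that it requires a long hold before dilution.

I cannot assume that timing carries over from other proteases or even between close analogues, and 12 hours is only a loosely supported first guess. If R is still dropping, I will assume first-order loss and use the slope of ln R against contact time to choose further samples.

Before recommending anything, I will check for traces that creep upwards, since a tight reversible binder can also give low R. I will then remove free inhibitor and request native mass spectrometry to see whether the adduct withstands high collision energy. My recommendation will state the contact time.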